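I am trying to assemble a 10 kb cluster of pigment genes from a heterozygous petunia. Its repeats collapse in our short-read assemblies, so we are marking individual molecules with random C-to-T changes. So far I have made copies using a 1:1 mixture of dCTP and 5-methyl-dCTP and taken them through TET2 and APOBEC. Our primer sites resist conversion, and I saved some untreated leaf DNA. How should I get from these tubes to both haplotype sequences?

Put 5-methyl-dCTP into the upcoming PCR, just as you did when making the copies. Ordinary dNTPs seem sufficient now that the marks are fixed, but converted molecules this long may give almost no full-length product with them. The methylated nucleotide can make the same material amplify efficiently. It pairs with G, so your marks survive.

1. Pick a long-range polymerase that tolerates uracil, accepts 5-methyl-dCTP, and comes without premixed nucleotides.
2. Assemble 50 µl containing converted DNA, enzyme, 1× buffer, about 2 mM total magnesium, and 0.3 µM of each primer. Add **100 µM 5-methyl-dCTP and 100 µM dCTP**, plus 200 µM each of dATP, dGTP and dTTP.
3. Make a matching tube with 200 µM dCTP and no methylated nucleotide. Evidence for the benefit is narrow and qualitative, and the best ratio is unknown, so this checks it for your enzyme and plant.
4. Heat to 94 °C for two minutes. Each cycle then needs 15 seconds at 94 °C, 30 seconds of annealing, and 10–15 minutes at 65–68 °C. Adjust for your enzyme, bearing in mind that methylated products may need stronger denaturation.
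5. Examine aliquots from both tubes between cycles 15 and 30, and settle on the earliest point with enough 10 kb product. If the band is weak, change the methylated fraction before the extension temperature. Cooler extension is not an established substitute.
6. Sequence to at least 100-fold coverage per template, estimating template numbers from distinct patterns. Sequence your untreated DNA too, so you can restore the original bases.
7. Confirm roughly 40–60% cytosine conversion, assemble the molecules, and exclude chimeras that switch haplotype. Build each haplotype from ten or more templates, since each will carry around seven substitution errors.

If you later clone or digest the product, allow for its artificial methylation.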